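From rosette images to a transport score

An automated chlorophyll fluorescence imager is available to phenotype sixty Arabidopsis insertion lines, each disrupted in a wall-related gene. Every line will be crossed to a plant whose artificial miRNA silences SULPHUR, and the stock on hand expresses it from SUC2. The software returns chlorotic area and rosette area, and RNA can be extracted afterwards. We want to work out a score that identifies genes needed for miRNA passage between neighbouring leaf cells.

A chlorotic pixel arises when enough miRNA reaches green cells, by whatever route. As a rough model, let P be its abundance in producing cells and M its abundance in receiving cells. With SUC2,

M ≈ P × (a + b),

where a represents delivery through primary plasmodesmata and the phloem, and b represents delivery requiring secondary plasmodesmata. A mutation can cut b sharply while a sustains the halos. Better imaging cannot separate these terms.

We therefore remove a. Epidermis and mesophyll are separate lineages joined by secondary plasmodesmata, and the epidermis has little chlorophyll. For an epidermal source, bleaching reflects

M ≈ P × b, so b ≈ M/P.

The procedure follows from this.

1. Drive the miRNA with ATML1, and select a clearly bleached, fertile, single-locus line.
2. Verify that tagged P19, which sequesters small RNA duplexes, reduces bleaching when expressed in mesophyll. A binding-defective version should not.
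3. Cross in the insertions, recover plants homozygous at both loci, and compare chlorotic area divided by rosette area with the parent's. Expect partial regreening, since enzymes are redundant and severe channel defects are lethal.
4. Measure the miRNA in mesophyll and epidermis. Lower production alone reduces M and P together, whereas M/P below the parental value suggests impaired movement. Both can happen in one mutant, so low abundance is no reason for rejection.
5. Require unchanged AGO1 loading. Ideally, SULPHUR mRNA stays at parental levels in epidermis while rising in whole leaves.
6. Confirm reduced arrival by immunoprecipitating mesophyll P19 and normalising the captured miRNA to miR159.
7. Test general connectivity by following carboxyfluorescein from the upper to the lower leaf surface and counting plasmodesmata between layers.

The model is a simplification, and the advantage of ATML1 rests on few mutants. Crossing your hits into both reporters will show whether it holds for them.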